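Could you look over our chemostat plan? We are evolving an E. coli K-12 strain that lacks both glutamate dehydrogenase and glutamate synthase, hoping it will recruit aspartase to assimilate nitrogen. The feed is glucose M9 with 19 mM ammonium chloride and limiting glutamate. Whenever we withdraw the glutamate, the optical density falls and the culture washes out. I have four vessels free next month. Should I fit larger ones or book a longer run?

Use those vessels to raise the ammonium first. M9 suits the efficient enzymes you deleted, while aspartase working backwards may need several times more substrate. A useful mutant that grows more slowly than the dilution rate will wash out however large the vessel is.

1. Find the highest ammonium concentration the wild type tolerates in batch culture.
2. Spread four feeds across that range, for example 19, 75, 150 and 270 mM if tolerated. Hold the pH constant.
3. Withdraw glutamate at a low dilution rate, and isolate survivors on agar with their own feed's ammonium level. Ordinary M9 plates could lose them again.
4. Sequence the isolates, checking depth for amplifications. Rebuild the mutations singly and together, and measure growth rate against ammonium beside the wild type.
5. Repeat the successful run with aspartase deleted to test whether adaptation depends on it.

These feeds are starting guesses for your strain. They are unlikely to help if another step is limiting, so report any continued washout together with the concentrations and dilution rate you used.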